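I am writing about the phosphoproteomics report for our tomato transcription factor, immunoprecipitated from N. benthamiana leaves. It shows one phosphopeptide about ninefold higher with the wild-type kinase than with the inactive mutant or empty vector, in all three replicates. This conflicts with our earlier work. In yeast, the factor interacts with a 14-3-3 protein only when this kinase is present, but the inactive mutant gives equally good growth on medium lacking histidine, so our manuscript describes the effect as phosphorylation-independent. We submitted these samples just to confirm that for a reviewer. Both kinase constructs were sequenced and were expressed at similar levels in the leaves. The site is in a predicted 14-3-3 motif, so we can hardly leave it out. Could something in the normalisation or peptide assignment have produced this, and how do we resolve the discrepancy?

The phosphorylation is probably real, and it needn't conflict with your yeast result. 14-3-3 proteins bind many kinases, so yours could both bridge the pair and phosphorylate the factor. HIS3 is sensitive enough that bridging or stabilisation alone can give full growth, hiding any further binding due to phosphorylation.

Normalisation is unlikely to create a reproducible ninefold change in one peptide. Check by normalising to the factor's unmodified peptides, and make sure the control values were measured rather than imputed. Ask the facility to inspect the chromatograms and site localisation, since the phosphate could sit on a neighbouring residue.

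The quickest test is to spot tenfold yeast dilutions on medium lacking histidine with 0, 1, 5, 10 and 25 mM 3-AT, adding adenine selection or a quantitative lacZ assay if your strain allows. Compare active, inactive and no kinase, using both the normal factor and an alanine mutant of the site. An advantage for active kinase that disappears with alanine would show that phosphorylation contributes. Even if growth stays equal, make the same comparison in leaves by co-immunoprecipitation or pull-down with recombinant 14-3-3, measuring bound factor relative to input. Skip phosphomimetics, which usually bind 14-3-3 poorly. Bridging is only a guess so far, so also check whether both kinase versions bind the 14-3-3 and the factor.

If binding stays equal in leaves too, the site may be phosphorylated but dispensable. Either way, report it, and for now replace "phosphorylation-independent" with "kinase activity was not required for HIS3 reporter activation in yeast". Calling the phosphorylation direct would need an in vitro kinase assay.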